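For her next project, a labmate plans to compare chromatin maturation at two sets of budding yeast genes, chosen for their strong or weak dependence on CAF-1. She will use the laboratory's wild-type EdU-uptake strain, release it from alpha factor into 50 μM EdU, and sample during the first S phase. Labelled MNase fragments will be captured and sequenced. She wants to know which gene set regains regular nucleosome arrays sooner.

A maturation series involving CAF-1 deserves a look at the genotypes. When cac1Δ cells are released from G1, EdU conditions that suit wild type may activate the checkpoint and severely disrupt replication. Such an experiment needs a preliminary comparison with and without label, and sometimes a move to isotopes.

Here, CAF-1 enters only through the choice of genes. Every cell is wild type, and sampling stays within the first S phase. In that setting, 50 μM EdU gives maturation timing that agrees with isotope labelling. Changing to isotopes would give up about two thirds of the enrichment and miss the youngest chromatin for no benefit. The plan is sound, and she should carry it out as follows.

1. Grow the uptake strain to early log phase, add alpha factor, and confirm G1 arrest under the microscope.
2. Wash out the pheromone and release into fresh medium containing 50 μM EdU.
3. Take closely spaced samples through the first S phase. Fix each promptly with formaldehyde, using the same fixation time throughout, and quench.
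4. Remove the cell walls and digest the chromatin with MNase, aiming for a similar extent of digestion in every sample.
5. Reverse the crosslinks and purify the DNA. Save part of each digest as its total chromatin reference.
6. Attach biotin to the EdU by click chemistry, collect the labelled fragments on streptavidin beads, and wash away unlabelled DNA.
7. Prepare paired-end libraries from the captured and reference DNA, then sequence and align them.
8. Build nucleosome profiles for each gene set at each time, comparing genes with similar replication timing so that earlier copying is not mistaken for faster maturation.
9. Plot how closely each nascent profile matches its reference over time, and take the set that converges sooner as the faster to mature.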